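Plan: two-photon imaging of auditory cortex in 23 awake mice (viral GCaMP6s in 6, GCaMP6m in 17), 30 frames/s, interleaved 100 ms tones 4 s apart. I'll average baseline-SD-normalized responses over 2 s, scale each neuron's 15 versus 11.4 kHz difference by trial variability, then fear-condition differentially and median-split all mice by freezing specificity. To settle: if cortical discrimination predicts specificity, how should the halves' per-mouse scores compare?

If this gave you a convincing but wrong answer, the first place I'd look is the mix of indicators, which interleaving tones can't control. GCaMP6s generally gives larger, longer signals per spike than GCaMP6m. Dividing by trial variability removes simple gain but leaves differences in signal-to-noise, so 6s mice could score somewhat higher with identical neural discrimination.

To manufacture your result, though, those mice would also have to cluster in one behavioural half. With a chance four-to-two split, the halves would differ by only about a sixth of the indicator gap, and even five-to-one gives about a third. The gap itself is probably modest, since a 2 s window captures much of either response and biological trial variability affects both. There is also little reason for the indicator to influence freezing specificity, unless it coincides with a cohort that was handled differently. Some added scatter is much likelier than a false association, and you can see whether the pattern holds in the 17 GCaMP6m mice without collecting more data.

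The other hidden step would be fluorescence carrying over between tones, especially with 6s. After a 100 ms tone, most of the transient has decayed by 4 s, and with shuffled order the remainder falls about equally on both frequencies. That could slightly reduce discriminability, but it wouldn't sort mice by their later behaviour.

So if cortical discrimination predicts specificity, the half with more specific freezing should have higher pre-conditioning scores, and the half that freezes similarly to both tones should have lower ones, with some overlap. Use the magnitude of each neuron's scaled difference so that opposite preferences don't cancel, then average within each mouse and compare the groups of 11 and 12. The same relationship should appear as a positive correlation across all 23 mice.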